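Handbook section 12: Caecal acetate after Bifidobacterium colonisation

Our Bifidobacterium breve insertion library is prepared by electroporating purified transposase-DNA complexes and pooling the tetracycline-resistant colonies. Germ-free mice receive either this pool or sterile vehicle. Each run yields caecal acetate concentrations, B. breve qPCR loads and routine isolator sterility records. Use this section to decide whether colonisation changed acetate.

These measurements reflect whatever grew from the gavaged pool, together with host metabolism. Pools made by conjugation can include surviving E. coli donors, which recipient-specific qPCR misses. Ours is made by electroporation without a live donor, so the standard analysis applies.

1. Review the sterility records, because the baseline must be germ-free.
2. Check B. breve loads, because gavage does not guarantee colonisation.
3. Compare acetate per gram between groups, allowing for cage, because cagemates are not independent.
4. Attribute a supported difference to B. breve colonisation, because that was the only species introduced.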